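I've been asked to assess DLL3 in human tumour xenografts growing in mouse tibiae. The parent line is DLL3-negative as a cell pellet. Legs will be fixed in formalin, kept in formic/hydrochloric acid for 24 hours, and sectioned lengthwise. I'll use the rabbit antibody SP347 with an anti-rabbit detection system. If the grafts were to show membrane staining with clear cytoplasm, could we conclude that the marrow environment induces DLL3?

In mouse tissue people first fear detection of the host's own immunoglobulin, but I'm using a rabbit primary and anti-rabbit detection.

The larger issue is that my sample goes through a corrosive treatment which its baseline is spared. Any difference could belong to that treatment. I would instinctively expect it to cost signal, making a gain all the more convincing, but chemically altered material can stain in ways that the original never would.

The pellet is my baseline, and the legs alone are decalcified. If the acid adds staining, I'll credit the marrow with it and send the group looking for an inducing factor that doesn't exist.

For SP347, 24–48 hours in formic/hydrochloric acid is known to weaken authentic granular cytoplasmic staining and to be capable of turning negative cultured cells membrane-positive. The mechanism is unknown, and whether these grafts behave likewise is a suspicion to check. So I would log that result as indeterminate, with no claim either for or against induction.

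I'll make replicate pellets of the parent line, a low expresser and a higher expresser. Half will get only 24 hours of formalin, and half will follow the legs through the acid. Membrane staining in the treated parent line would show that processing suffices to produce the pattern. I'll also scoop tumour from some tibiae before decalcification and embed it directly, and claim induction only if DLL3 appears there.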